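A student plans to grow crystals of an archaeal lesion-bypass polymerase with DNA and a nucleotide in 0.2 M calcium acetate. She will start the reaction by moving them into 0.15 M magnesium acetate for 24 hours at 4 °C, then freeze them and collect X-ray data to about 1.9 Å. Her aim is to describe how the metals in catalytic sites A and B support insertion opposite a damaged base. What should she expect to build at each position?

**1. Can she expect magnesium in both sites?**

She cannot count on it. In calcium-grown crystals of human polymerase lambda, calcium can remain the majority ion at site A after a day in cold, concentrated magnesium. That rests on occupancy refinement in one crystal form, so for her archaeal enzyme it is a risk to check, with no predictable ratio. Building magnesium from the soak recipe alone could base her bypass mechanism on the wrong element.

**2. Would a clear magnesium at B, together with plenty of product, settle the matter?**

It would not. In any enzyme, the ion in one site does not identify the ion in another. Product accumulates throughout the soak, so it does not reveal which metal was bound at freezing. By the same reasoning, calcium beside product would not prove that calcium catalyzed insertion.

**3. How should she decide what belongs at A?**

She should refine that site three ways: as magnesium, as sodium and as a calcium/magnesium mixture with refined occupancies. With the metal-oxygen distances only loosely restrained, she compares those distances, the difference density and the B-factors. If the choice is still unclear, she calculates an anomalous difference map and checks that sulfur or phosphorus peaks are visible before trusting a missing calcium peak. This may take longer-wavelength data.

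Should calcium turn up when she needs a magnesium-only site, repeated washes or calcium-free growth are the first things to try. She must then reassess the site, which could also be empty or hold sodium.

For each dataset, she keeps magnesium if distances are near 2.1 Å and that model leaves no excess density. At about 2.4 Å without excess density, she uses the anomalous map to choose between sodium and partly occupied calcium. If long distances come with excess density or an anomalous peak, she includes calcium and refines its occupancy.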